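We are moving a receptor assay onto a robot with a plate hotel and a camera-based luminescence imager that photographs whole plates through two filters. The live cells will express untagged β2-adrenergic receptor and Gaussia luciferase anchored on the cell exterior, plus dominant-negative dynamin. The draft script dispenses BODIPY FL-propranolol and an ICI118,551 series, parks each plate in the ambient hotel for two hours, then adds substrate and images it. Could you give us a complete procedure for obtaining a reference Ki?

Parking plates at ambient temperature with endocytosis blocked is the natural choice, but it leaves receptors free to arrive at the surface. Bystander BRET depends on their density as well as tracer occupancy, whatever detector you use. Low ICI118,551 concentrations produce a hump above tracer alone, making a sigmoid fit unreliable. The essential edit is to replace the hotel step with two hours on ice.

1. Transfect receptor, luciferase and dynamin mutant plasmids at about 20:1:5. Poor receptor expression may leave nothing to detect.
2. Dispense 300 nM tracer and the competitor series in cold HEPES-buffered saline. Reserve wells for no tracer, tracer alone and saturating competitor.
3. Hold the plates on ice for two hours. Schedule them individually so that none warms in a queue.
4. Add native coelenterazine to 5 µM and image promptly without washing. Divide each well's 530 nm intensity by its 480 nm intensity. The entire tracer signal is only about 0.01–0.03 ratio units, so check that short exposures can resolve it.
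5. Subtract the no-tracer ratio and express the remainder as a percentage of the corrected tracer-only value.
6. Have the script flag reproducible low-dose values above 100%. It must not reject them or mask them with a constrained top.
7. Fit one site when the decline is monotonic, expecting an IC50 of roughly 10 nM. Compute Ki = IC50/(1 + [tracer]/Kd), with Kd measured on ice.
8. Incubate another cold plate for longer and confirm that the IC50 holds. Record the temperature, because cold slows binding and can alter affinity.

During commissioning, run one hotel plate beside an iced one to see how large the hump is in your cells. If ice removes it, a cellular response is likely, although increased receptor delivery has not been tested as the cause. If it remains, look for optical interference using cells without transfected receptor. The evidence covers only this receptor and competitor, so repeat that comparison before imposing cooling on other assays.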